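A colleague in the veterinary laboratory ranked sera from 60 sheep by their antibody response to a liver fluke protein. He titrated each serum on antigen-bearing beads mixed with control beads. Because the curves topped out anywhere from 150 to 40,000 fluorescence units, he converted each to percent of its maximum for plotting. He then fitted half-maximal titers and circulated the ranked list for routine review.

The ranking should be recalculated from the original fluorescence. Setting every maximum to 100 percent erased a difference of more than two orders of magnitude that may reflect antibody level. Refitting individual EC50s to the raw values would not restore it, because a curve's midpoint is unaffected by its scale. Sheep with low plateaus would still be overrated.

Overlay the unscaled curves, subtract the control-bead signal, and take the area under each curve across the same log-dilution interval. Alongside it, compute log(antigen signal / control signal) at one reproducible dilution with near-maximal signal, trying 1/100 first. A flat stretch does not by itself mean that the assay has hit its ceiling, although strong sera that converge on one value need further dilution.

How well this carries over to sheep and fluke antigens is uncertain. Run weak through strong sera in an independent quantitative ELISA, then compare both new scores and the original titers with it using scatterplots and Spearman correlation. Circulate the best-supported ranking, labeled as semiquantitative.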